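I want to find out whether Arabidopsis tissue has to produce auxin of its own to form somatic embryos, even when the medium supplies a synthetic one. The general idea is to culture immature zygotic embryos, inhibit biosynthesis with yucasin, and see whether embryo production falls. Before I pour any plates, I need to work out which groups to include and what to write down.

My instinct is to inhibit from the outset, but freshly dissected embryos all die on yucasin, probably because they meet it so soon. I'd get a zero whether or not embryogenesis needed the pathway. A day's grace leaves them viable enough to assay.

That is known for bent-cotyledon Columbia on B5, so I'll check my material with an immediate start, a one-day delay and a solvent control, all replated on day 1. I'll tally survivors after a week and at scoring, and interpret zeros only from living tissue. If just the immediate group dies, I'll keep the delay.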